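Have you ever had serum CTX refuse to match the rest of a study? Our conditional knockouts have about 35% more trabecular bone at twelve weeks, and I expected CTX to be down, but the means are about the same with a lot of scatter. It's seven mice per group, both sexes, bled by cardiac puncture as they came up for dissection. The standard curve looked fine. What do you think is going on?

My best bet is that sampling noise is hiding any difference. CTX falls after feeding and varies through the day, so bleeding mice as they come up adds scatter, and pooling sexes adds more. Plot the values by sex and collection time, flagging haemolysed samples. For the repeat, fast for six hours, bleed within a fixed two-hour window with genotypes alternating, and aim for eight to ten per genotype per sex. Survival bleeds will do if they cover your kit's volume.

The next possibility is that CTX really is unchanged. It reflects resorption across the whole skeleton, so more bone with less resorption per unit surface can give the same total or even a higher one, and cortical bone can dilute a trabecular effect. Dividing by the osteoclast marker TRAcP 5b isn't a safe correction, since some resorption defects also impair TRAP secretion. TRAP-stained sections from these mice, scored as osteoclast surface per bone surface, are the quickest check on numbers. Test function with a pit assay, comparing resorbed area per osteoclast with littermates.

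Third, the extra bone may come from increased formation, particularly if your Cre targets osteoblasts or osteocytes. Run P1NP on the leftover serum, as it is much less sensitive to feeding, and give the next cohort calcein seven and two days before culling.

I'd do the sections and P1NP before breeding more mice, then the pit assay with your next fresh marrow, whatever the repeat CTX shows. If all three are normal, look at six to eight weeks, because the bone may have been gained during growth.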